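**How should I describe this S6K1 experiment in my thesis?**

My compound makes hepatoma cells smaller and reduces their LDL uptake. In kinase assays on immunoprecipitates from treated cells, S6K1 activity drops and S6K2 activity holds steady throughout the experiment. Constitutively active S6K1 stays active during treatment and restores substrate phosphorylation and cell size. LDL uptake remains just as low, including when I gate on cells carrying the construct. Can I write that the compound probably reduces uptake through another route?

**Best answer**

You can. The time to hesitate over this kind of result is when a compound shuts down several members of a kinase family and the construct replaces only one. An output that fails to recover might then depend on one of the others, and you would knock them down individually before looking elsewhere.

Your kinase assays show that S6K2 keeps working. S6K1 is the only family member whose activity was lost, and you have supplied it, so no inhibited relative remains to explain the low uptake. The ordinary reading of the rescue applies. You have also covered the usual technical concerns by showing that the construct works during treatment and by examining the cells that carry it.

I would write, "Active S6K1 restored cell size but not LDL uptake, suggesting that the compound reduces uptake through a separate mechanism." Show the empty-vector and vehicle controls beside the rescue. In your diagram, place size below S6K1 and give uptake its own arrow. If you want to pursue that arrow, measuring surface LDL receptor is a sensible start.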